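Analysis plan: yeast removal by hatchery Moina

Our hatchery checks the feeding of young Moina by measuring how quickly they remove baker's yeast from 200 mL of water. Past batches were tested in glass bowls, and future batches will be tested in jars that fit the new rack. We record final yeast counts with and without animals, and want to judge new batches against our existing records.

We will divide water depth by internal diameter for both containers and choose jars that match the bowls. At equal volume, a higher ratio slows cladoceran swimming and lowers clearance, so narrow jars could make healthy batches look poor. Adequate oxygen and animal-free controls will not correct a change in feeding itself. Before switching, we will split one batch between bowls and jars, with about six grazed vessels and six controls each, and measure any difference. This check matters because the evidence comes from algal food, and the effect with yeast is uncertain.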